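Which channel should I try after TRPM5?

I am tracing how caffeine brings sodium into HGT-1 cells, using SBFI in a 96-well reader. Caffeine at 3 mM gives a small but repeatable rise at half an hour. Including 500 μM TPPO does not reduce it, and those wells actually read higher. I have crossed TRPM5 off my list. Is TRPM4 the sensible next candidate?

Knock down TRPM5 before crossing it off, and silence TRPM4 separately. Verify both by qPCR, then compare R(caffeine)/R(vehicle) − 1, where R is the 340/380 ratio, against mock and non-targeting controls. A reproducible drop supports involvement.

In HGT-1 cells, 500 μM TPPO alone lifts the signal about as much as your caffeine does. Together they roughly double the response, even though silencing TRPM5 removes most of caffeine's effect. Check with TPPO-only wells. Switching blockers is no easy fix, because nicotine lowers resting sodium and 9-phenanthrol overlaps SBFI's spectrum.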